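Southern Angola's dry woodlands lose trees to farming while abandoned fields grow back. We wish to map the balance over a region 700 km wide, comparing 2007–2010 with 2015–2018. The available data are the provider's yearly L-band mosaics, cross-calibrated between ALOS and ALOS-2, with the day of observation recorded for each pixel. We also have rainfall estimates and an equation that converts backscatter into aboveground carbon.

Begin with how a pixel gets its value. Ignoring speckle, measured power is P = V × k, where V is the vegetation signal and k is a factor broadly shared along that stretch of satellite path. This factor combines wetness on the day with the provider's adjustments. Rainfall regression addresses only the first component, so it may leave stripes, while equal averaging retains a share of every bad k.

For two years, P_late / P_early = (V_late / V_early) × (k_late / k_early). Over large areas, the vegetation ratio is typically near one. An unusual ratio across a whole segment therefore points to the acquisitions, whatever the cause. To expose these, calculate 100 × (P_late − P_early) / (P_early × years elapsed) at one hectare for all 16 pairs.

Judging what is unusual requires neighbours, so use a window covering three or four paths or more, initially 240 km across track by 90 km along. Since the k ratio jumps where dates change, segment each map by days between acquisitions.

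Large anomalies move a segment's first and third quartiles. Small shifts alter the proportion of wooded pixels (above 10 Mg C/ha) exceeding the all-pair median change. Calculate all three, and flag segments where any falls outside its 10th–90th percentiles over the window's segments and pairs. Because window placement is arbitrary, slide it by thirds and mask a pair wherever more than half the covering windows flag it.

A bad year tends to spoil all four of its pairs, whereas a good year mainly loses those with bad partners. The surviving count n is thus a natural weight, giving each period's full-resolution composite as ΣnP / Σn and its date as Σnt / Σn, where t is acquisition time. Convert the composites to biomass and divide their difference by the gap between those dates. Obtain uncertainty by modelling weighted standard error against backscatter at stable sites and propagating it with calibration error.

It follows that an offset common to an entire period stays invisible. Short disturbances can also average away, and the signal saturates around 50–75 Mg C/ha. The window and cutoffs come from one region, so vary them and look for faded seams, steady stable sites and preserved clearings.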